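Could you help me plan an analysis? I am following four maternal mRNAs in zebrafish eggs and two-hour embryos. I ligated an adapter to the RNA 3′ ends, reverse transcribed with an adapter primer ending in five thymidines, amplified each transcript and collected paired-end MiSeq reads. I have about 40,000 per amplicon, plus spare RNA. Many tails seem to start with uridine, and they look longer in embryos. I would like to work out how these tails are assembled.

Most people would first plot base frequencies along the tail and read off an order of addition. But amplicons like yours can show uridine about as often as adenosine at the first position when other methods find little. All 40,000 reads share one preparation, so reanalysis cannot exclude its biases. Your spare RNA matters most.

1. Note what you selected. Your primer favors molecules ending in A, so you cannot fairly count U-only or terminally uridylated tails.

2. Merge read pairs and extract the bases between UTR and adapter, checking the boundary against the genome. At each position, divide the uridine count by the number of tails reaching it.

3. Above all, prepare independent libraries from both stages, including one without adapter-anchored, gene-specific PCR. Ribodepleted RNA-seq reads crossing the junction test the first positions cheaply. Direct RNA sequencing avoids amplification, although its scattered uridines may be homopolymer miscalls. Sanger clones check sequencing and processing but retain the ligation and PCR biases.

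4. For each transcript, compare separately whether non-A bases occur, how common they are and where they sit. Give counts for every method. A few dozen junction reads can separate about half from a few percent.

5. Interpret only what agrees. If initial uridine replicates, look for uridine followed by adenosine within individual reads before proposing an order. If it is unconfirmed, call it a possibly technical amplicon observation and offer no mechanism.

6. Assess length separately on a gel. Sequencing tends to underestimate it, but the direction of change between stages processed in parallel can hold even when composition does not.

The cause of the excess uridine is unknown, and the evidence is too thin to supply a correction factor. Uridine can also really precede poly(A), so let the independent libraries decide for your transcripts.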